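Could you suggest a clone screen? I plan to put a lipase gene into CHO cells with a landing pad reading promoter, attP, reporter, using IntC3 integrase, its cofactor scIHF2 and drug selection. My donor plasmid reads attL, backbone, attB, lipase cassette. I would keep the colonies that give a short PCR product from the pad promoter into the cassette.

Screen for entry through both donor recombination sites. At the SH3RF3 pad in Expi293F cells, these proteins and a similarly arranged 11 kb antibody donor give selected, targeted clones mostly carrying the whole plasmid, inserted through attL. If CHO behaves alike, your screen will discard most targeted colonies.

Draw that outcome: promoter, attP, backbone, attB, lipase, attL, reporter. On the selected pool, pair your promoter primer with a backbone primer for attL entry and, separately, your cassette primer for attB entry. Sequence the bands, then keep clones with verified junctions, internal order and copy number.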